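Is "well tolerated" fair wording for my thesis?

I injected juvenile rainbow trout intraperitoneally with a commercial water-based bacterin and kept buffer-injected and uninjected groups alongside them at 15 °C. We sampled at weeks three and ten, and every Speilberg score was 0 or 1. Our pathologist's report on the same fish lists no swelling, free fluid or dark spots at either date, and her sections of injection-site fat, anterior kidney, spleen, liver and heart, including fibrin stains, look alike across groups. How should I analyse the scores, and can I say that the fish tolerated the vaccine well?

Yes, that is a fair reading for the dates and conditions you examined.

I would hesitate if the zeros and ones were all you had. Speilberg grading is mostly about adhesions and brings in pigmentation only at 5 and 6. Trout given even a plain bacterin can have pigmented fat with nothing stuck together, and neither a belly full of fluid nor fibrin inside a vessel would raise the grade. When such changes are present, low scores make a vaccine look gentler than it is.

Your pathologist looked for those changes in the same animals, early and late, and found nothing beyond the controls. The low scores are therefore not concealing them, and you can write this up in the standard way.

Start with a table showing how many fish scored 0 and how many scored 1, by group and date. With only two grades in use, these counts will tell readers more than the medians will.

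Next, compare the three groups at week three using Kruskal–Wallis, allowing for ties, and do the same separately at week ten. Where there is an overall difference, use Dunn's test to locate it. Vaccine against buffer tells you about the formulation, and buffer against uninjected tells you about the injection itself.

Then add the pathology findings as affected/examined counts, including the zeros, so that your examiners can see what was checked. State whether the people assessing the fish knew their groups.

Finally, tie the claim to its conditions. You could write, "The vaccine was well tolerated at three and ten weeks at 15 °C, with absent or minimal adhesions and no other treatment-related lesions detected." Put the sample sizes beside that sentence, since a modest sample can miss an uncommon reaction. You do not need to rescore anything.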